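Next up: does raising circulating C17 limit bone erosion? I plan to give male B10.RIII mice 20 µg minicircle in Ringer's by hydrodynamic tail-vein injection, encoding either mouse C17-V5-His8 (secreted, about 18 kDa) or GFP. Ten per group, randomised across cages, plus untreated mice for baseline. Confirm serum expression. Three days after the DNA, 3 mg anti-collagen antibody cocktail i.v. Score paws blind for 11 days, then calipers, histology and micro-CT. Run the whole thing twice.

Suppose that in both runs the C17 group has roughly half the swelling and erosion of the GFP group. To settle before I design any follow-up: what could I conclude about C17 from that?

My calipers will respond to oedema and infiltrating cells, and micro-CT to lost mineral. Because I supply the antibodies, less of both points to the effector phase of arthritis. What would I see if C17 were inert? Both groups get the same hydrodynamic liver injury, DNA dose and cocktail, so I'd expect similar disease, and cage effects or biased scoring shouldn't halve it twice in this design.

One difference is that only the C17 mice have circulating V5-His8. Could the tag be protective? Polyhistidine binds metals and V5 is foreign, but neither has an established anti-inflammatory action. Even at a generous 1 µg/mL, the fusion would be roughly 55 nM, against plasma zinc and copper of around 10 µM each. Anti-tag antibodies would arrive late, with few immune complexes to compete against 3 mg of cocktail. Halving arthritis would take potent pharmacology that I have no reason to attribute to this short peptide.

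Could GFP instead worsen the controls? It stays mostly inside hepatocytes, and any response to it is unlikely to double antibody-driven damage in distant paws within two weeks.

With serum expression confirmed, I'd conclude that raising circulating C17 before challenge reduces joint inflammation and bone erosion in this model. Since erosion follows inflammation and both fell together, I couldn't claim a direct action on bone. Nor would I have shown what endogenous C17 does, or that it treats established disease. Those are the questions for my follow-up.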